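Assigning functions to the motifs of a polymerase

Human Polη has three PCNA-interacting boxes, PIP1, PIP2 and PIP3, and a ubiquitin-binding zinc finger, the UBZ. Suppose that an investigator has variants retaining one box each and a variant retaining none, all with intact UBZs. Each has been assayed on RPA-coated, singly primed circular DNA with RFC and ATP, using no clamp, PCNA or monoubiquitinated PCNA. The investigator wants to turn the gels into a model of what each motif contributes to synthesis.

The model depends on the correct baseline. A variant with no boxes is inhibited by both clamps, probably because loading obstructs the primer end. Assuming that it is indifferent to PCNA understates what the restored boxes accomplish.

For each variant, calculate R = F(clamp) / F(no clamp), where F is the fraction of primers extended beyond a fixed length. Confirm normal basal activity and stimulation of wild type. Then compare each R with that of the variant lacking all boxes, which should be below one for both clamps.

With PCNA, PIP1 or PIP3 alone brings R marginally above one. This small net gain represents a real contribution, because inhibition has been overcome. PIP2 alone leaves R below one despite binding PCNA well. Ubiquitinated PCNA stimulates all three single-box variants, although only slightly with PIP2. The UBZ therefore needs at least one box to stimulate.

These patterns rest on limited qualitative evidence and should be checked with replicates and controls lacking RFC. The model applies to the purified system, since PIP2 and the UBZ can support nearly normal UV survival in cells.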